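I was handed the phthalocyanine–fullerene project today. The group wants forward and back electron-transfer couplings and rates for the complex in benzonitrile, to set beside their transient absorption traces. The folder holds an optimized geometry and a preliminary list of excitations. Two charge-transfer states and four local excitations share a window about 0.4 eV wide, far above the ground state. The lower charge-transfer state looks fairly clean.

My main decision is whether the ground state joins the multistate treatment. It looks too distant to matter, but the two-state fragment charge difference formula says otherwise:

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Here Δq is the donor-minus-acceptor charge matrix. Mixing in that crowded window can contaminate Δq₁₂, and ΔE scales up the damage. With a 1.5 eV gap and a denominator of 2, a stray 0.04 e would give 30 meV, burying a coupling of 1 meV. Back-transfer couplings can be 30 to 100 times too big, while forward ones should stay within about threefold in either direction. The clean-looking state gets no exemption, since purity is a poor guide.

This is my order of work.

1. I will redo the excitations with an optimally tuned range-separated functional.
2. I will assemble Δq across the ground state and every low-lying local and charge-transfer state, keeping the bright ones. This choice matters most.
3. I will diagonalize it and label eigenvectors as neutral (near 0) or charge-transfer (near ±2).
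4. I will express the adiabatic Hamiltonian in that basis and rediagonalize inside each block. What connects the blocks gives my couplings.
5. I will keep adding higher states until the values stop drifting, especially for back transfer.
6. I will take driving forces from relaxed geometries with state-specific solvation, since linear response can leave charge-transfer energies several tenths of an electronvolt higher.
7. I will calculate Marcus–Levich–Jortner rates for all channels and put them in a kinetic model with internal conversion, provided the states are localized and weakly coupled.

Other groups have had mixed results, so I need to compare pairwise and multistate values for this complex myself. The traces offer a further check, though only an indirect one, because inverted-region rates also depend steeply on driving force and reorganization energy.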